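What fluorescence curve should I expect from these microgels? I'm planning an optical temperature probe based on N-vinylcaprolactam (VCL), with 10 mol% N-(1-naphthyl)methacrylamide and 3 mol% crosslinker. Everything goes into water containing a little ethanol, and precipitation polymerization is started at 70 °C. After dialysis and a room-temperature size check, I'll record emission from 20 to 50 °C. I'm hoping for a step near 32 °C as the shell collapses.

Look at how the work is divided. Your signal comes from a quick-reacting monomer with a bulky hydrophobe next to the chain, while the switching comes from a slow one. When a quick component can precipitate unaided, you can get a convincing product with the slow component missing.

Naphthyl particles could fluoresce and give a narrow size distribution with or without VCL. If they lack it, you would see only the dye's ordinary temperature drift, and might reject the dye as insensitive to a collapse that never took place.

There is reason to suspect this. In batch reactions, short-spacer pyrazole methacrylamides become enriched at VCL's expense, and a 15 mol% feed can give tidy spheres of almost nothing but comonomer, with no thermal response. This is probably because the growing chains are too hydrophobic. I can't say whether naphthyl does the same, but 10 mol% isn't safe merely because it is below 15.

Establish that you have a shell before interpreting any spectra. Dry and weigh some dialyzed product, quantify naphthyl by proton NMR against an internal standard with separate peaks, and estimate VCL from the mass left over. Check that poly(VCL) signals are actually there, and that the diameter drops between 20 and 50 °C. If both checks fail, cut the dye loading sharply, which a fluorescence measurement should tolerate. You can also let VCL and crosslinker react for about three minutes before the dye goes in. Repeat the NMR afterwards, because a delay may correct the composition only partly.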